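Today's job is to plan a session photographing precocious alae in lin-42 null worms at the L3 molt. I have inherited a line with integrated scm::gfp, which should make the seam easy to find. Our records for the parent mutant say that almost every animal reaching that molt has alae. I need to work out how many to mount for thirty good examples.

I cannot borrow the parent's frequency. The multicopy scm::gfp reporter nearly erases precocious alae in this null, so I could mount thirty and find almost nothing. I will photograph the unmarked parent under DIC instead.

If we need labeled nuclei, I will try elt-5::his-24::mCherry, which appears to spare the phenotype even though it is also hypodermal. Before relying on it, I will score about 20 marked and 20 unmarked mutants, fed and staged alike, for any alae and complete alae. Each reporter needs its own check.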